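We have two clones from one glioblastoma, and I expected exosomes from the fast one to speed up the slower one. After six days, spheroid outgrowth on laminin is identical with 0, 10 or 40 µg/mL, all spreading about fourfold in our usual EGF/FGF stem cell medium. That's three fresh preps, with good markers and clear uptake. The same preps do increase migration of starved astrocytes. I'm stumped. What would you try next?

I'd suppress the slow clone's own exosome release, then add the fast clone's exosomes. Its own supply, plus EGF/FGF, may leave yours nothing to add. The starved astrocytes fit that, and three active preps with clear uptake make the material an unlikely culprit.

Find a GW4869 dose (try 10 to 20 µM) that lowers vesicle release per cell while preserving viability. Run inhibitor and matched DMSO throughout, each with and without 10 µg/mL exosomes every 48 h. A gain only under inhibition means they support outgrowth when the cells' own supply is low, not that they speed up untreated cells. Add back slow-clone exosomes too, to test specificity. Inhibition without rescue could be off-target.

In parallel, rest washed spheroids overnight without growth factors, keeping the B27 or N2. Plate in zero, one tenth and full EGF/FGF, each with and without 40 µg/mL exosomes, aiming for healthy cells that spread less. Use about eight size-matched spheroids per condition. Image at 0, 24, 48 and 72 h, because six days can hide an early lead and mixes migration with proliferation.

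Include the fast clone. If it doesn't outspread the slow one, laminin may be masking the difference, so try a lighter coating or invasion into Matrigel. If fast means that it divides faster, EdU is the better readout.

If exosomes still do nothing, compare the fast clone's whole and EV-depleted conditioned medium. Activity in both points to a soluble factor. Activity in neither suggests that its speed is intrinsic, or that the slow clone can't respond.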